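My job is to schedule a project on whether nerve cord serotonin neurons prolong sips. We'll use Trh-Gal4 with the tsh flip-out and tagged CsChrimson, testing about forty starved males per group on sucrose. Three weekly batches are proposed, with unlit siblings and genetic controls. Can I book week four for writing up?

The word "cord" depends entirely on one selection rule. Such rules can let in outsiders, which then count toward the target in every replicate. Single-gene surveys of ocean DNA can overestimate a pathway, probably because fragments of other genes pass as matches.

My outsiders would be brain neurons, so three consistent batches could still support the wrong location. This intersection can retain a few lateral subesophageal (SEL) and posterior lateral protocerebral (PLP) cells, and position suggests that the SEL ones respond to sugar.

I'll put tag and serotonin staining in week one, counting both clusters in several flies. Week four's draft can attribute longer sips only to cord, SEL and PLP combined. A cord-only claim needs further time to remove brain expression, verify its absence and retest.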